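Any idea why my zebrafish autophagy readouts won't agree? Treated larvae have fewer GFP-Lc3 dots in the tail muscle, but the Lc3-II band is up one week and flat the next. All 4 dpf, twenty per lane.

Most likely they are measuring different things: the dots report on muscle, while the blot averages the whole larva. Neither measures flux, so fewer dots could mean slower formation or faster clearance.

Split one clutch into vehicle and treatment, each with and without a lysosomal block (try 100 mM ammonium chloride for four hours, checking tolerance). Image some, and blot about thirty tails per lane from their siblings. If treated larvae gain fewer dots and less Lc3-II under the block, formation is reduced. If they catch up, faster clearance is likelier.

The weekly swing is probably clutch or blotting variation. Use three clutches harvested at the same hour, fresh lysates, 15% gels and 0.2 µm PVDF, normalising to total protein. If it stays ambiguous, try a tandem mCherry-GFP-Lc3 reporter.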